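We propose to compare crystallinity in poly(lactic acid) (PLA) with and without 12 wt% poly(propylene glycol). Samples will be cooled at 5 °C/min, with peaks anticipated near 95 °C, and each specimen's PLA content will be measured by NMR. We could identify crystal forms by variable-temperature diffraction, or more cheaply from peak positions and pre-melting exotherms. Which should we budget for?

Review. The obvious concern is plasticizer seeping out and falsifying the mass correction, but your NMR measurements cover that.

My concern is that the cheaper route judges both groups by criteria developed for only one. Doing so tends to credit the newcomer with the original's traits. Cell biologists who carry expectations from human serum to mouse serum similarly overrate one cholesterol transporter, possibly because its acceptor is scarcer in mice.

Your controls should form α′, as the criteria predict. If the blend forms α, dividing its heat by 81 rather than 106 J/g would inflate its crystallinity alone by about 30%, and you would credit the additive with crystals that don't exist.

Budget for diffraction. Polyethylene glycol can make PLA crystallize as α below 100 °C, while α′ formed silently on reheating still supplies the exotherm. Whether your glycol does likewise needs testing. Record patterns after the planned cooling and through reheating, assign forms to each stage independently, and calculate the cooled crystallinity with the enthalpy of the form actually present then.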